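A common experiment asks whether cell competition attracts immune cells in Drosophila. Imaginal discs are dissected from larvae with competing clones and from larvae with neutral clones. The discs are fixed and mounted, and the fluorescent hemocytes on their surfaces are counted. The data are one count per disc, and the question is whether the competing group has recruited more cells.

Discs lie in hemolymph, so each carries L loosely stuck hemocytes, a highly variable number, plus R recruited cells, which appear to grip harder. After w washes,

expected count = L × a(w) + R × b(w),

where a and b are the fractions retained, and a falls faster.

Without washing, both fractions equal one, and variation in L buries differences in R. With vigorous washing, both approach zero. Only in between does the count mainly reflect R. Controls, having little R, lose proportionally more cells, so unequal retention is the signal.

To locate that interval, fix for 30 minutes in 4% paraformaldehyde at room temperature. Mount controls and a known recruiting genotype after each of zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Plot the counts, and choose a point where controls are low and consistent while recruiting discs keep cells, usually three or four washes. Apply it unchanged to independent samples, reporting wash-resistant hemocytes per disc and the wash conditions.

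Tighter grip is inferred, and results across laboratories are mixed, so confirm that your curves separate.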